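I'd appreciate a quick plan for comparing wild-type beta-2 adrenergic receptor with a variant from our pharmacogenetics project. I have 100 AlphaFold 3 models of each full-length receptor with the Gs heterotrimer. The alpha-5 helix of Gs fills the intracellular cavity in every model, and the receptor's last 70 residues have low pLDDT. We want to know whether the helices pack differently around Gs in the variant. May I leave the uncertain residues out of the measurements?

Yes, measure the confident regions of the models you already have. Ignoring a disordered tail becomes risky when the effector cavity is vacant, since AlphaFold 3 can fill it with the tail and skew the helices. That calls for a fresh prediction with the tail removed. In all your models Gs occupies the site, so the tail cannot be taking its place.

Superimpose the complexes on the receptor's transmembrane core. For each one, record the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, then list the receptor residues contacting the alpha-5 helix. Plot the two distances together for each receptor, with an experimental Gs-bound structure as the reference, and look for changes in spacing or contacts that hold across seeds.

Expect both receptors to be open, because you supplied a partner that binds the open state. The comparison concerns the bound geometry and does not show how readily either receptor activates alone. Differences in ipTM or interface PAE are only suggestive, so follow up with a Gs recruitment assay.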